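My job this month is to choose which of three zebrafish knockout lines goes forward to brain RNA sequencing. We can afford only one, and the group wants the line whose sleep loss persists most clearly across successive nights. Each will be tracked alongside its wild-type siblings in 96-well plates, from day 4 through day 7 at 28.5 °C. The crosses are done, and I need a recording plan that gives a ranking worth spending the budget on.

The ranking depends on the last night being as trustworthy as the first, since flagging larvae could be scored as sleeping. Open wells undergo daily salt swings even when refilled, a possible but unproven reason their occupants reportedly fade sooner. I will therefore close brim-full wells with optical adhesive film for the whole run, which these larvae tolerate despite the seeming lack of air. Bubbles could distort sleep scores, so I will plate extra fish and drop affected wells. Before choosing a line, I will confirm that its wild-type siblings stayed strongly rhythmic throughout.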